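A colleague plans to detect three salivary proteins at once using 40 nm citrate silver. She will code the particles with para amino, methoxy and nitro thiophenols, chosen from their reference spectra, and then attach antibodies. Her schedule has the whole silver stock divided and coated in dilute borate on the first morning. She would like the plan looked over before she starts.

The schedule needs a small dispersion test before the stock is committed, because reference spectra say nothing about colloid stability. On 60 nm citrate gold in dilute borate, about 4 µM amino, hydroxy or methoxy thiophenol causes aggregation despite the polar group. Reporters with Hammett σp above about −0.2 leave that gold dispersed when freshly coated. Silver may behave differently, but two of her three choices clearly deserve checking.

She should add the high-σp cyano and trifluoromethyl compounds as candidates worth trying. Each candidate gets its own aliquot under her intended conditions, beside controls given 4-nitrobenzenethiol or solvent alone. After identical spinning and resuspension, she should compare colour and absorbance at her silver's own plasmon peak. If either control aggregates, the conditions need adjusting first.

Any candidate that matches dispersed controls can stay, regardless of σp, with another check after linker and antibody are added. A failing donor should give way to a higher-σp reporter, while a high-σp failure calls for screening alternatives individually. She should spend the first morning on these aliquots and choose three distinguishable spectra from those that pass.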